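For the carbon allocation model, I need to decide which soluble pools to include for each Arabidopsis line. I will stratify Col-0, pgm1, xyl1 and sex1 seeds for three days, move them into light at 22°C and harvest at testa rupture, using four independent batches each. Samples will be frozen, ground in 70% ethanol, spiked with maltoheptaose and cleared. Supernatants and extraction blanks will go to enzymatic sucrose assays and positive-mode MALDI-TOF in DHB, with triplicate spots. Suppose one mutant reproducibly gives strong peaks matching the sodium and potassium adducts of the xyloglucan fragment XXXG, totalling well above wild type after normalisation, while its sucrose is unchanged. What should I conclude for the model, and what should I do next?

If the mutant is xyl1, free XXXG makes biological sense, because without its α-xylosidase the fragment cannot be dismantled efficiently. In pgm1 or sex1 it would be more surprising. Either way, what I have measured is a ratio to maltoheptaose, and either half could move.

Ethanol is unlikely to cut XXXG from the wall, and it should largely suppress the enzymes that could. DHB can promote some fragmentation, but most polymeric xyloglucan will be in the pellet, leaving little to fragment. The numerator, however, is a sum of two peaks, which is valid only if they are the same molecule. Does a spacing of 16 Da establish that? Potassium in place of sodium adds 15.974 Da, but an extra oxygen adds 15.995 Da. Separating them near m/z 1101 takes a resolving power above 50,000, beyond routine MALDI-TOF. The heavier peak could thus be potassiated XXXG, sodiated oxidised XXXG or both, and replicates would reproduce any of these equally well. I cannot tell which from these masses, and measuring only unmodified XXXG could leave carbon uncounted.

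I will keep sucrose as measured in all lines and give this mutant a provisional xyloglucan fragment pool, with no size or single identity yet. Next I will analyse the extracts by negative-mode LC-MS/MS, where deprotonated ions remove the metal ambiguity. XXXG should give 1061.34 and an oxidised form 1077.34. If both appear, I will calibrate them separately, after processing pure XXXG alongside the seeds to check that my handling does not add the oxygen.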